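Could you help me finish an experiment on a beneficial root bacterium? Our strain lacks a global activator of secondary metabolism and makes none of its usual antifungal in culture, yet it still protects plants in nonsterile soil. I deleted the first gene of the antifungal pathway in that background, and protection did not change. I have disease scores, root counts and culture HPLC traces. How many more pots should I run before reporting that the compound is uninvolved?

Make an in-frame downstream deletion in the same activator mutant before adding pots. Residual enzymes may finish the antifungal from an intermediate in soil, which replication cannot reveal. Choose a step beyond any importable intermediate, and compare parent, early mutant and downstream mutant in that soil. Also culture all three with and without a noninhibitory dose of intermediate, measuring product and activity. If only the downstream deletion weakens protection and prevents rescue by feeding, external precursor probably sustains production. Until then, report the early gene as dispensable and the compound's role as unresolved.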